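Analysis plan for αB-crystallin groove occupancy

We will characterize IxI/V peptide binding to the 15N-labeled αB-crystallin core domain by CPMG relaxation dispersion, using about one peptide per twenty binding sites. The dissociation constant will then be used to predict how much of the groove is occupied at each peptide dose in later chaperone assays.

We will check the dispersion Kd against an HSQC titration reaching approximately 95% saturation. In the related HSP27 domain, equating free and bound R2 overestimates Kd about tenfold despite correct shift differences, although this may not carry over to αB-crystallin.

If both states relax alike and the estimates agree, we will retain equal R2. If a discrepancy coincides with weak peaks near saturation, we will verify concentrations, fix the bound population from the titration Kd, float bound R2, and base occupancy predictions on the titration.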